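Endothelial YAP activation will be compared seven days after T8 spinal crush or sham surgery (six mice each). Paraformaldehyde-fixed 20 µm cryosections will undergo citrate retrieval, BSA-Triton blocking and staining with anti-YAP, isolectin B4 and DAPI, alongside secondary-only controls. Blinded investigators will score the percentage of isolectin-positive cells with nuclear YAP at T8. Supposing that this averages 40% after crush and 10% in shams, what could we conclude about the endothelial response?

Let's write out the fraction, with cells showing nuclear YAP on top and all isolectin-positive cells underneath. To call this an endothelial measurement, we need isolectin B4 to identify the same cell type in both groups. In sham cord it mainly highlights vessels, with weaker microglial staining. But it also binds activated microglia and macrophages, and seven days after a crush these pack the lesion, where they may well outnumber endothelial cells.

How much would that matter? Suppose, purely for illustration, that endothelial cells stay at 10%, while myeloid cells make up 60% of the injured count and 60% of them have nuclear YAP. We get 4% plus 36%, giving the entire 40% with no endothelial change. Conversely, mostly YAP-negative macrophages could dilute a larger endothelial response. Contamination on this scale is plausible at T8. Vessel shape helps only partly, because macrophages crowd around disrupted vessels and their nuclei overlap in 20 µm sections. Secondary-only controls cannot expose this, since the lectin binding is real.

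We might also consider autofluorescence from blood and debris. It would have to mimic nuclear staining in many cells, and the secondary-only sections should reveal that, so it is a smaller concern.

We could conclude that nuclear YAP is more frequent among isolectin-positive cells after crush, but not that endothelial activation rose fourfold, or necessarily at all. To answer that, we should score YAP in ERG-positive nuclei within CD31-positive vessels using confocal stacks, with Iba1 or CD68 staining to exclude myeloid cells.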